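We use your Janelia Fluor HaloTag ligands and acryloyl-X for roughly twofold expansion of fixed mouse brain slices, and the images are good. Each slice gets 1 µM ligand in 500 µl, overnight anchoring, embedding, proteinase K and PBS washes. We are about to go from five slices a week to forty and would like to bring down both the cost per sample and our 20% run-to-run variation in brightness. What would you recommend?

I'd cut ligand use first, since it is probably your largest cost, and move to batch processing with single-use aliquots to reduce variation.

- Try 250 µl per slice in a sealed 24-well plate on a shaker, comparing 100, 250 and 500 nM overnight against your current conditions on adjacent slices. Choose the lowest concentration that gives full brightness at mid-depth in your highest-expressing tissue. At 250 nM, you would use eightfold less ligand.
- Aliquot ligand and acryloyl-X in anhydrous DMSO and store them desiccated at −20 °C. Acryloyl-X hydrolyzes readily, so inconsistent anchoring is my first suspect for the variation.
- Try a twofold gel that needs neither proteinase K nor SDS/heat, since both can release labeled protein. Anchor for 1 hour in 0.033 mg/ml acryloyl-X. Soak for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis, 2 mg/ml each APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize for 1 hour at 37 °C, then give three 1-hour washes in pure water. Results without softening vary between labs, so first compare cracking, expansion and brightness on adjacent slices.
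- Standardize fixation time, slice thickness and, if you keep digestion, its time, temperature and enzyme lot. Use one frozen batch of monomer.
- Embed eight to ten slices at a time, keeping the solution on ice so it doesn't set early, and spread experimental groups across batches.
- Measure each gel's expansion and image at a fixed depth. A 6% difference in linear expansion alone changes dye concentration by nearly 20%.

Include a slice from one reference brain in every batch, imaged before anchoring and after expansion. Variation at the first step points to labeling or the microscope, while variation appearing later points to anchoring, digestion or swelling. If some persists, normalize to that reference.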